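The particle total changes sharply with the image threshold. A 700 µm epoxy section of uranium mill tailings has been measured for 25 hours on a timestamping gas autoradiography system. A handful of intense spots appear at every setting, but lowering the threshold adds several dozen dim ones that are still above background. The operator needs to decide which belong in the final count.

The usual remedy is to pick a cutoff and confirm that the remaining spots move with the section, but this can discard real grains while keeping false ones. Above about 100 µm thickness, surface air pockets can cause dim, nonradioactive spots that travel with the resin. Their spectra are no dependable guide.

To resolve this, return to the event file and plot the fraction of each spot's counts recorded in each of the 25 hours. Include intense spots and the first hours. Retain spots with a stable rate. Suspect a pocket when the rate increases for around 4–10 hours and then stops increasing. Suspect dust or electronic discharge when it tails off, and distrust erratic traces.

For borderline cases, compare Σ(n − m)²/m with a chi-square distribution on bins minus one degrees of freedom, where n is each raw count and m is the mean. Pool bins until m exceeds five. Sparse traces remain inconclusive.

Inspect suspect positions for voids by electron microscopy. If necessary, thin below 100 µm and repeat, although this sacrifices some grains. Tabulate stable, suspect, and undecided spots separately.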